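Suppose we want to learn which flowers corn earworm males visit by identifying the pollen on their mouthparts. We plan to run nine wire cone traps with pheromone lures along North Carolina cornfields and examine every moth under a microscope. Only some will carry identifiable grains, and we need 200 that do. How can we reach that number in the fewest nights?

Each specimen comes from a male that follows the pheromone and, using vision too, finds the trap. The nightly catch per trap, c, therefore depends on the trap's appearance. If a fraction f carry pollen, nine traps need 200/(9cf) nights.

Bare wire holds c down, because white-wrapped cones catch more at these field edges. Multiplying the catch by g, with f assumed unchanged, cuts the time to 200/(9gcf). For white cheesecloth, g can be about 1.4, 1.8 or five. With no established way to predict which, we shouldn't assume five, and we should measure it.

We wrap three traps in white and three in yellow, using cheesecloth dyed, fixed and washed without detergent. We cover both cone and collector, since the collector alone doesn't clearly raise g. Each of three blocks gets a white, a yellow and a bare cone, 20 m apart. Rotating positions nightly for six nights and swapping lures evens out their effects, while comparing nightly shares cancels flight size.

We adopt a wrap whose share consistently exceeds bare wire's, and otherwise keep the cones bare.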